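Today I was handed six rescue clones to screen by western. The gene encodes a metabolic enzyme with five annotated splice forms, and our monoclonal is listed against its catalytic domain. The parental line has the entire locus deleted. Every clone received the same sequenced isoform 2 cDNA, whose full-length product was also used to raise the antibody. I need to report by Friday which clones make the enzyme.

Could the antibody miss the form I am looking for? That happens when an immunogen includes spliced sequence that some expressed isoforms lack, and I would then align each protein against all of it. These clones, though, were given only the immunizing protein, and the deleted locus supplies no others. A routine screen is enough. I will load equal amounts of lysate beside the deleted parent and a known positive, check transfer, and probe as usual. Any clone with a band of the expected size that the parent lacks counts as expressing.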